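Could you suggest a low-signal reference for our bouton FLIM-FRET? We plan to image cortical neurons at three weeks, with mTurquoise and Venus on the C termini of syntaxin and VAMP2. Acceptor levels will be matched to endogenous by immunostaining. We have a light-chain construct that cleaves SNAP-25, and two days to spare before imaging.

Most people would worry about unequal acceptor expression, but your matching covers that.

I would ask whether the signal can appear before the event it stands for, since such markers survive when a later step fails. Cytomegalovirus, for instance, can bind cold cells normally under an inhibitor that reduces its retention in the warm, possibly because cold binding shows only tethering.

With N-terminal tags, you would have that problem. Cleaving one SNARE clears post-fusion cis complexes and the shaft signal, but leaves the other two about 12–16% bound in boutons, probably as binary complexes. Your tags, however, are C-terminal, and report only cis complexes, which nearly vanish after a day or two without exocytosis.

So use the obvious reference. Express the light chain in sister cultures for two days, fit them as you fit untreated cells, and take their boutons as your near-background level.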